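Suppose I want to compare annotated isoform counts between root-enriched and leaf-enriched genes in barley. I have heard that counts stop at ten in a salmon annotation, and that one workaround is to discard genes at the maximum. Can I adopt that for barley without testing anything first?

Tabulate transcripts per gene in your unfiltered barley GTF first, since ten is the ceiling for Ensembl's salmon Ssal_v3.1, release 112. Assume, for this derivation, that a pipeline keeps at most c of a gene's n transcripts. It records min(n, c), so a recorded c means n ≥ c. Discarding those genes removes the largest values and lowers the mean further, and it has not been shown to reduce bias. Keep the genes, label any ceiling you find "c or more", and report the root and leaf fractions reaching it.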